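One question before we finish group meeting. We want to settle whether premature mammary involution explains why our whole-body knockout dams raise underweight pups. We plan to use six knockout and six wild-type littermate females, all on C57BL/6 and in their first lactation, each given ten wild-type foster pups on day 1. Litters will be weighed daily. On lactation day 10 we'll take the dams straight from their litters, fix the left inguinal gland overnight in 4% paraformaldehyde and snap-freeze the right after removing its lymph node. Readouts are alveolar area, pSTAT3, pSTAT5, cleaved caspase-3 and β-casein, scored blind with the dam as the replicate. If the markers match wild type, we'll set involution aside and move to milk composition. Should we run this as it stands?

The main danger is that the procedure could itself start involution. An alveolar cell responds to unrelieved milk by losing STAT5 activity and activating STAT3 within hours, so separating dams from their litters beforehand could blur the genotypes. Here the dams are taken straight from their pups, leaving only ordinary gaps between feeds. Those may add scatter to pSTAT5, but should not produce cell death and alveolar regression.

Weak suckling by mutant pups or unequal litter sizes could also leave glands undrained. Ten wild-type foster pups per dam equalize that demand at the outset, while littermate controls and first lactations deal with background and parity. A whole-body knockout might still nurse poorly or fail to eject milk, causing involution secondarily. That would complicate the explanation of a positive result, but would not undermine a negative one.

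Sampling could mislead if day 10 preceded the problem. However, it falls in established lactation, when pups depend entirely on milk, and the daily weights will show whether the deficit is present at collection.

Sampling has a place as well as a time. Litter weight reflects the output of five pairs of glands, whereas the fixed and frozen samples both come from one pair. Since milk stasis acts locally, one gland can regress while another keeps working, so normal inguinal tissue does not logically clear the other four pairs.

Nothing in the design indicates whether a knockout would actually affect the positions differently. Only experiment could show that, and the finding is that the thoracic #3 glands can involute severely while the same dam's inguinal #4 glands keep normal involution markers. The evidence is narrow and the cause unsettled, but checking requires no extra animals.

The experiment should therefore be amended. All five pairs should be inspected at dissection, with a note of which teats are being suckled, because an abandoned gland regresses on its own. Both #3 and #4 should be collected from all twelve dams, with the left side fixed and the right frozen, and muscle trimmed from #3. The full panel should be scored blind at each position, with genotypes compared within that position. Involution can reasonably be set aside for milk composition only if both positions match wild type in dams whose litters are lagging.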